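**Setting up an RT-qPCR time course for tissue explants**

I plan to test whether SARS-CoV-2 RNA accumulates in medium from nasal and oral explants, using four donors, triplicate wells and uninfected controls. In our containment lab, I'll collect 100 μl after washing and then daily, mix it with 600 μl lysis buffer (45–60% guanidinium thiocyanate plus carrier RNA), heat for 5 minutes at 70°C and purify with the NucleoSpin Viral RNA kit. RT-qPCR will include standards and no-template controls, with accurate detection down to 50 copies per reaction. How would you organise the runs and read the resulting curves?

Heating RNA deserves a moment's thought, since losses could push weak samples below your limit. Here, though, the sample is already in concentrated guanidinium, which suppresses RNases, and carrier RNA helps recovery. Five minutes at 70°C is a normal lysis step for this kit, and short qPCR targets tolerate some fragmentation. Hiding a tenfold rise would take severe or very uneven loss, whereas any loss here should be small and similar across days. I would keep the step.

Residual inoculum matters more for interpretation, because it can leave the tissue after washing and produce a small early rise. It is a finite supply, however, so it should level off or decline and is unlikely to mimic a large, sustained increase after day 1. Your daily sampling should separate those patterns.

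Store the lysates consistently, extract each donor's series together, and keep each well's full time course on one plate with standards, no-template wells and uninfected samples. An extraction blank and a spiked RNA control will reveal contamination, poor recovery or inhibition. Convert results to copies per millilitre using your actual volumes. For example, eluting in 50 μl and testing 5 μl makes 50 copies per reaction equivalent to 5,000 copies per millilitre at full recovery. Mark lower values as below the quantification limit, and account for RNA removed through sampling and medium replacement.

Plot each well on a log scale, then summarise by donor and tissue, with four donors as your biological replicates. A sustained rise above both the post-wash and day 1 levels, roughly tenfold or more, with clean controls, shows accumulation consistent with replication. A flat or falling corrected curve means no detectable accumulation. The workflow should answer your question as planned, although RNA alone does not establish that infectious virus was released.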